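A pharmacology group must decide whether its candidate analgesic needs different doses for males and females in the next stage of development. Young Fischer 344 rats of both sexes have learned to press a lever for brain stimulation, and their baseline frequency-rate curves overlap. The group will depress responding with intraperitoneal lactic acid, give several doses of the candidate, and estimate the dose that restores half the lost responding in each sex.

Responding at frequency f can be described by R(f) = Rmax / [1 + (EF50/f)^h], where Rmax is maximal rate, EF50 gives half that rate, and h sets the slope. If acid lowers Rmax by D, fractional reversal is 1 − D(drug)/D(vehicle).

Dividing by D(vehicle) does not remove challenge strength, because a dose that overcomes mild irritation can fail against stronger irritation. The half-reversal dose therefore depends on acid sensitivity, which acid-free baselines cannot reveal. Fischer 344 females need only about a third of the male concentration for a similar D. A shared low concentration thus flatters the drug in males, while one 5.4% injection can nearly abolish female responding, with recovery still incomplete after two weeks.

It follows that the group should match D first.

1. Fit each rat's curves, requiring Rmax and EF50 to stay within 15% of their means for five sessions.
2. Pilot ascending concentrations at 1 ml/kg in a few rats per sex. Expect to reach about 1.8% in females and 5.4% in males, and avoid 5.4% in females.
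3. Calculate D = Rmax before − Rmax after, and shift = log EF50 after − log EF50 before. Positive values mean depression, and females may show only D.
4. Select concentrations giving similar, partial Rmax losses.
5. Require return to the original baseline before retesting, since lasting depression lowers both terms of D and escapes notice.
6. Counterbalance doses and include ketoprofen, 3 mg/kg subcutaneously 30 minutes before acid, which should mainly restore Rmax.
7. Estimate half-reversal doses separately by sex and report each with its acid concentration.

Sex is now confounded with concentration, and matched behavior does not prove equal pain, so differing estimates alone cannot justify sex-specific dosing. Evidence for the ratio and especially the slow recovery is thin, and other laboratories' results are mixed. Let the local pilot decide.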